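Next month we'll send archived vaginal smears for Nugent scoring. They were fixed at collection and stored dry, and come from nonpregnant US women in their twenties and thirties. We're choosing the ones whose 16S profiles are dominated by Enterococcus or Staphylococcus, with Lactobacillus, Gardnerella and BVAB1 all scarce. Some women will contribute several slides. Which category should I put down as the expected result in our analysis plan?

Deterioration is the first worry with an archive, but fixed smears kept dry generally stain well.

The harder issue is that you have selected specimens lacking the very things the scale was built to weigh. A formula still returns a number for such cases, but its success on ordinary ones gives no assurance that observers will get that number. Here it awards four points for absent lactobacilli and none for cocci, leading you to write 4–6. That is likely to be a category too high, and an ordinary batch of results would then look like a reading error.

Put down 0–3 as the most common category, with higher scores possible on individual slides. This comes from observation and cannot be derived from the rules. One untested possibility is that lactobacilli can make up a small share of the reads while still supplying enough rods per field to keep the score down. These subtypes are rare, so don't promise a percentage.

Assign the profiles against fixed centroids such as VALENCIA's, keeping IV-C2, the Enterococcus subtype, separate from IV-C4, the Staphylococcus one. Withhold the profiles from the readers and confirm their category boundaries. Then tabulate scores for each subtype, giving the number of women alongside the number of slides, and use that table for your future predictions.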